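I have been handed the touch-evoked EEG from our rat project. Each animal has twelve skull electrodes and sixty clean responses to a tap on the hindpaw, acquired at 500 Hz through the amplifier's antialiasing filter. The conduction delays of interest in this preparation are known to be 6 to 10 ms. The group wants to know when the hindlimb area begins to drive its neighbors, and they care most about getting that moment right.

The usual approach fits one General Linear Kalman Filter to all trials jointly, with adaptation constants near 0.02, and it can overfit and miss the driver despite fitting well. That happens at around 1000 Hz and above, where many lags are needed. There I would fit trials separately and average their connectivity, accepting later peaks. These recordings are at 500 Hz, however, and five lags cover the known delays. I will fit jointly as usual, with both constants at 0.02, and read the timing from the hindlimb area's outflow.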